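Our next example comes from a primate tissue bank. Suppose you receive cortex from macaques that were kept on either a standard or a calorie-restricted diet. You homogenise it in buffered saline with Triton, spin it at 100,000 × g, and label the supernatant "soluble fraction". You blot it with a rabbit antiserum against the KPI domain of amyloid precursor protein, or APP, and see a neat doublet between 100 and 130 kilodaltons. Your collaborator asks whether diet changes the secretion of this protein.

An APP specialist would stop at the word Triton. Detergent releases full-length APP from membranes, and it stays in the supernatant through that spin. Cleavage removes only about five to ten kilodaltons, and glycosylation shifts the bands as well, so cleaved and uncleaved molecules can run together. Your "soluble fraction" holds both.

The specialist would then question the doublet. You may be tempted to call it sAPPα and sAPPβ and add the two. In human cortex, however, anti-KPI can detect a band near 100 kilodaltons that antibodies to those fragments do not recognise. It might be immature APP, or it might be APLP2, a relative with its own KPI domain. Add it in, and any change in that band becomes part of your diet effect. We know this from only one antiserum and a few human extracts, so you must find out what happens in macaque.

Begin by running pooled extract on a 7.5 percent gel. Using antibodies that work in this species, put anti-KPI in one fluorescence channel and mouse cleavage-specific anti-sAPPα in the other. Give anti-sAPPβ its own lanes if it is also from rabbit. Look for the KPI band that lies on the upper sAPPα band, and note its position against the ladder. Do not be reassured if your lower band sits near the lower sAPPα band. That one comes from APP695, which has no KPI domain.

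Now box the upper KPI band alone, at the same size in every lane, with the bottom edge in the valley between the bands. Sample background clear of both, and normalise to loading. List the lower band as unidentified, and settle your rule for blurred lanes before you learn the diets.

What you have measured is pooled APP-KPI. To answer your collaborator, measure the upper band with each cleavage-specific antibody. You could also prepare detergent-free supernatants and check for full-length APP with an antibody to its intracellular tail. Until then, you have no result about secretion.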